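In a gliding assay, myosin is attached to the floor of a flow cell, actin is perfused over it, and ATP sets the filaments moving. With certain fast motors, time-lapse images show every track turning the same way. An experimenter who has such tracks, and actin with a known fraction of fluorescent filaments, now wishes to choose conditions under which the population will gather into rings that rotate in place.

Ring images arise in stages: perfusion aligns filaments, collisions gather them into streams, and curvature carries groups out to close loops. Gathering requires neighbours, but too many neighbours apparently stabilise the streams and hinder escape, well short of surface saturation. It follows that density should sit near the onset of collective motion. Aim for about 15 filaments/µm², calculated as labelled count/(area × labelled fraction). Remove unbound actin, add ATP and allow about ten minutes. Few densities have been tested, so try values on either side with your own motor.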